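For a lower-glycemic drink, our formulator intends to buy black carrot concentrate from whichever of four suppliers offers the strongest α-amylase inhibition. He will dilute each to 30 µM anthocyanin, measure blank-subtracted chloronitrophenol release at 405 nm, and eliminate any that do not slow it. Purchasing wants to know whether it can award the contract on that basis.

This could eliminate a good supplier. Black carrot extract can match or outrun the optical control yet inhibit calorimetrically at 100 µM. Outcomes vary by laboratory, so he should calibrate chloronitrophenol with and without each concentrate.

Whatever that shows, concentrates that fail to slow the reaction need single-injection calorimetry. Add enzyme (about 5 nM) to substrate (about 1 mM, 37 °C), with and without a verified 100 µM anthocyanin. Inhibitors give lower initial power and longer traces. Award the contract after comparing all four this way against equally dosed cyanidin-3-glucoside.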